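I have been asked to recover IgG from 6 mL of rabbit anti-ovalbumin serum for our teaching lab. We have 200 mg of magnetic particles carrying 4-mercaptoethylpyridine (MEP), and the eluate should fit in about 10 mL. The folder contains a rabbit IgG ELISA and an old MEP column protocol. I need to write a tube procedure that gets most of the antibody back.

My default would be the column eluent, 50 mM acetate at pH 4, made more acidic if necessary, but that could leave most of the IgG bound. My suspension will be 20 mg/mL, where I should expect under a fifth to come off. Acetate strength and particle concentration can matter more than a lower pH.

I will bind and wash in 50 mM Tris-HCl, pH 8, without salt or water rinses, then mix for ten minutes in 10 mL of 0.5 M sodium acetate, pH 4. That should release roughly three quarters, along with more contaminants. I must resist shrinking the volume, and I can elute again if extra dilution is acceptable.

Results differ between labs, so first I will try 0.05–1 M acetate on aliquots at my real particle concentration and loading. Release is eluted IgG divided by (feed minus unbound minus wash IgG), all by ELISA, since total protein would flatter the stronger buffers. I will check albumin by SDS-PAGE and keep the weakest buffer that gives enough antibody.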